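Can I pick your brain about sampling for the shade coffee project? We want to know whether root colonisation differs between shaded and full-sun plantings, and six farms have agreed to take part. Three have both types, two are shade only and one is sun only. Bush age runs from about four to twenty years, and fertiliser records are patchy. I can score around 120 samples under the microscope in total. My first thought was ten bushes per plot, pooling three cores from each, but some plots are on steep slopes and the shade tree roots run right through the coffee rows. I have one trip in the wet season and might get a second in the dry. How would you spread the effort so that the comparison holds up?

Put most effort into the three farms with both types, since those separate shade from farm management.

- Sample eight bushes in each of those six plots per season, giving 96 samples. Spend the other 24 on the three unpaired farms in the wet season, as supporting evidence.
- Match age and slope position within farms, choosing bushes randomly away from edges and recording fertiliser use.
- Pool three cores per bush at a fixed depth and distance, keeping only roots matched to ones traced from coffee stems.

Collect sixteen bushes per paired plot on the first trip and store the spares in 50% ethanol, to score if the second falls through. Score blind, measure soil phosphorus, and report each farm's difference, because your real replication is three farms.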